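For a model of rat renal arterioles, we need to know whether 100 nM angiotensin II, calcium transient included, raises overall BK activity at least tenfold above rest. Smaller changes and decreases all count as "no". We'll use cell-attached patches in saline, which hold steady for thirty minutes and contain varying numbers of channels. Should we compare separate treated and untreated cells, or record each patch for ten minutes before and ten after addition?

Rundown is the usual objection to sequential recording, but twenty minutes fits within your stable period.

You are also starting from an unstimulated state, where a regulator can go unnoticed for lack of anything to do. The plant wall protein expansin can seem useless to a partner enzyme at that enzyme's ideal pH, possibly because no help is needed. With BK channels, sparse openings and an opposing calcium rise conceal angiotensin's inhibition unless calcium is first held high with ionomycin.

That concealment matters only if you draw a conclusion about inhibition itself. Your model asks for the net response, and any hidden inhibition properly belongs in that total. A tenfold rise would be visible from rest.

Take the second design, which controls for channel number. Record baseline, add angiotensin II in ordinary saline, and compare each patch's after-to-before activity ratio with your threshold.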